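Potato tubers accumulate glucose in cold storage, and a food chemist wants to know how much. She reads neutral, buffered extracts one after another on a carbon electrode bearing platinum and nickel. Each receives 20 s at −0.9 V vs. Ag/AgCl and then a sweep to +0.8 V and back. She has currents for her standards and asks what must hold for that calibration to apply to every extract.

Platinum generates hydroxide, which lets nickel form NiOOH, which oxidizes glucose. Current therefore depends on both concentration and available nickel sites, so those sites must stay constant. Each sweep, however, yields gluconolactone, which hydrolyzes to gluconate. If this anion binds oxidized nickel, mild reduction should release it. That mechanism is unproven, but it would explain why resting at 0 to +0.2 V aggravates signal loss. The −0.9 V step fails to restore the sites, perhaps because it transforms the adsorbed product. Hence she should insert roughly 60 s at −0.2 V directly after each sweep, then verify that repeated standards give steady currents.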